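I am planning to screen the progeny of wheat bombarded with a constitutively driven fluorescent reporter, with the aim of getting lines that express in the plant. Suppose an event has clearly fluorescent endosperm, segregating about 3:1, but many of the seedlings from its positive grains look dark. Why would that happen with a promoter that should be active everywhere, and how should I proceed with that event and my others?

Score seedlings from several independent events before you commit to any of them. That tells you which lines are usable even if the dark plants are never explained.

Fluorescent endosperm can overpredict seedling expression in bombarded wheat. Most grains fluoresce in both tissues, but an occasional event produces no fluorescent seedlings. The opposite mismatch is less common. Your 3:1 ratio would be consistent with one expressing locus in endosperm and would prove nothing about expression elsewhere.

The reason is unknown. Rearranged inserts and the different gene dosage of triploid endosperm might leave the reporter active there and silent in the plant. Alternatively, faint fluorescence might show in bulky endosperm and be missed in a small embryo or greening shoot. The pattern is known from visually scored first-generation progeny of one emmer cultivar, with mostly multicopy Act1-GFP inserts. Its size and direction could differ with your construct, so avoid applying a fixed correction.

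For each event, set up about 30 grains with fluorescent endosperm, some with dark endosperm, and wild-type controls. You can excise embryos 20–25 days after anthesis and germinate them under sterile conditions. After about a week, compare the seedlings with wild type, keeping track of each one's endosperm score. Finding 30 fluorescent out of 30 limits the failure rate to below about 10% at 95% confidence.

If the explanation matters to your project, test dark seedlings by PCR to see whether the transgene is present, then by RT-PCR to separate silence from weak expression. Assess insert complexity by Southern blot, because events with Mendelian ratios often hold several insertions.

Then judge each event separately. When all its tested positive grains give fluorescent seedlings, use endosperm sorting with spot checks. When a few give dark ones, select at the seedling stage. When most do, move to another event.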